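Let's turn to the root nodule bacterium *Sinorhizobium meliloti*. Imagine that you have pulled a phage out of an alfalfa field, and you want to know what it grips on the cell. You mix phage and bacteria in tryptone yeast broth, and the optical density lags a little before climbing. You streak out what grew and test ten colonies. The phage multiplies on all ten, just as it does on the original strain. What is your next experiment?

Many of you would test a hundred more colonies. But resistant mutants are rare, perhaps one in many thousands, so you will hardly ever meet one unless their neighbours die. And whether the neighbours die can depend on what you feed them, because diet changes the cell surface. A cell showing little receptor can escape without any mutation.

So your next experiment compares media. Take your broth and a couple of defined recipes. Seed each at a hundred thousand cells per millilitre, with and without an equal number of phage, and record growth until the controls level off. Divide the infected area under the curve by the uninfected area. You want a small number and a culture that looks clear.

Then stay in that medium. Preculture in it, select in it, streak three times on it, and run your resistance, adsorption and complementation tests in it.

Will minimal medium always win? No. The idea rests on a few *Pseudomonas* phages, and labs have had mixed results, which is why you run the comparison yourself.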